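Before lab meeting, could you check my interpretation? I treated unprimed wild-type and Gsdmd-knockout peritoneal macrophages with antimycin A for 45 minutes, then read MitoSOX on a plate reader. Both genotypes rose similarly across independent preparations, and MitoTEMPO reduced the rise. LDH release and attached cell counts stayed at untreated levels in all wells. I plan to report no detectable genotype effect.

Your interpretation is reasonable. Equal readings mislead when pyroptosis ruptures wild-type cells while knockouts persist, and that is when adding 5 mM glycine to prevent lysis helps. Your LDH release and cell counts stayed at baseline, so both genotypes remained in the wells and glycine would add little. Proceed with the usual analysis: subtract blanks, divide by each genotype's untreated signal, and compare fold changes across independent preparations. Report the difference with its confidence interval, and limit the conclusion to antimycin A at 45 minutes.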